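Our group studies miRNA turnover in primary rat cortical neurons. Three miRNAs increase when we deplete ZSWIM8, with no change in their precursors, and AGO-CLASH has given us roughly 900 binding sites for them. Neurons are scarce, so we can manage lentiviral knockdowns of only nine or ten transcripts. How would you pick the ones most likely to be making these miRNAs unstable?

The customary choice is the best-covered sites, but coverage rewards abundant, readily ligated RNAs, most of them ordinary targets. Mammalian triggers usually act through extensive pairing to the miRNA's tail, and they may leave few reads.

Treat all 900 as bound, lengthen each about 10 nucleotides upstream, and model the hybrids. Retain UTR or noncoding sites with perfect seed matches, no post-seed mismatch run exceeding seven, and six or more contiguous pairs in the miRNA's final 13 bases. Demand vertebrate phyloP above zero separately for the seed match and the tail-pairing stretch. Then rank by minimum free energy against the miRNA's 3′ region alone, lowest first, so that a strong seed cannot disguise a weak tail.

Success has varied among labs, so see whether the known Cyrano site ranks well for miR-7 in your neurons.

Silence the best three per miRNA by CRISPRi, looking for two guides that elevate the miRNA but not its passenger. Expect most to fail, and believe a hit only after deleting its site, with and without ZSWIM8.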